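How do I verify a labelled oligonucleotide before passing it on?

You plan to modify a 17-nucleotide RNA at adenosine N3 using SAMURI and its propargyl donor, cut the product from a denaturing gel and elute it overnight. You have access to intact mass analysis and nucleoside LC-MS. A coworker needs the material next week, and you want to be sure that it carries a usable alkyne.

Do not reject the eluted RNA for lacking a +38 Da peak. This product reads +28 Da after gel purification and still clicks. Its masses and reactivity suggest that water opens the modified ring (+56 Da) before a formyl group leaves.

1. Establish that transfer worked. Directly after a one-hour reaction, analyse some crude mixture alongside unmodified RNA. Here the difference should be 38 Da.
2. Repeat on the eluate. A move to +28 Da is the expected conversion.
3. Test the alkyne, which matters most to your coworker. Combine 10 μM RNA, 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in 5:3:1 water/DMSO/tert-butanol. After 1 hour at 37 °C, look for a gel shift from unclicked product. Unmodified RNA is a misleading comparator because the label itself changes migration.
4. If a digest seems empty, search m/z 296.13 instead of 306.12. Do not count on a new 260 nm peak, since the product runs with guanosine and probably absorbs poorly.
5. If the sample was stored, incubated for longer or never run on a gel, allow for +38, +28 and perhaps +56 Da. Whether the workup promotes conversion or simply takes long enough is unresolved.
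6. If your coworker requires the intact adduct, divide fresh +38 Da material. Put half through the gel and leave half in pH 7.5 buffer at the elution temperature for the same period. Measure both. If the gel half changes far more, some part of the workup, possibly ribozyme removal, contributes, so try a gel-free cleanup and remeasure. If they change alike, supply fresh material. If neither changes, continue to expect +38 Da. None of these outcomes proves the structure.

When only a usable alkyne is required, hand over any +28 Da batch that passes step 3.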